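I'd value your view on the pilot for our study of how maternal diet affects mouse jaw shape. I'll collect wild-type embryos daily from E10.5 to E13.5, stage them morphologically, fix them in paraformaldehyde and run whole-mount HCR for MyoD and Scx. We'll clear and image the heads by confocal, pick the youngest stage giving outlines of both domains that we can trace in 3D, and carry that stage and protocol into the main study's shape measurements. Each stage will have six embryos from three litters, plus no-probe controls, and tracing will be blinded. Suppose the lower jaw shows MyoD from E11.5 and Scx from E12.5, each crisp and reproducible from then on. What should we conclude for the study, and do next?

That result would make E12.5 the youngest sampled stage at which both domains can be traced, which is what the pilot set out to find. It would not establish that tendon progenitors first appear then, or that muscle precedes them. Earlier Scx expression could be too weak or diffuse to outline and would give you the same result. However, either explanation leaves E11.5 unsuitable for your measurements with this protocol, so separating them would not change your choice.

The same test applies to the staining itself: would a technical reason for the missing signal alter the decision? Limited probe access or sensitivity could hide a faint transcript even where MyoD shows well, and this pilot cannot exclude either. What settles the matter is that the main study will use this very protocol and needs outlines it can trace in 3D. Expression detectable only by another preparation would not supply them.

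Your choice rests on the positive result at E12.5, which is well supported. The no-probe controls address autofluorescence, while blinded tracing and agreement across three litters make wishful outlining or an unusual pregnancy improbable. Maternal diet might slow development, but your morphological staging lets you compare embryos of similar maturity.

I would go ahead with the main study at the morphological stage corresponding to E12.5, keeping the same fixation, HCR, clearing and blinded tracing. Describe it as the youngest sampled stage at which both domains were traceable by this method.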